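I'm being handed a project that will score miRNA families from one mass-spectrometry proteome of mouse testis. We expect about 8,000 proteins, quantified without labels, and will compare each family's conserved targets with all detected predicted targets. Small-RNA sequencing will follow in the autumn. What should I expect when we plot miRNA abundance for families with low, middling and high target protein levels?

The tempting sketch is a staircase. But I'd be estimating how much of a suppressor there is from how much it suppresses, with a different set of objects for each estimate. Suppression can't fall below zero. Once it is negligible, less suppressor adds nothing, and the objects' own characteristics are left to decide which set stands highest.

For mRNA profiles, lowered targets generally go with abundant miRNAs, while raised targets go with miRNAs no scarcer, detectably, than those of unshifted targets. That floor is the probable reason. Raised sets also lean towards long, GC-poor 3′UTRs, though nobody should take that as a proven cause. Proteins bring their own differences in stability and detectability. They may also reveal translational repression, so I can't assume that the pattern transfers. Still, if I promise a staircase, we could blame a missing bottom step on the sequencing.

My tentative prediction is therefore one step: more miRNA in the group with lowered targets, and similar amounts in the other two. Until autumn, I'll call both of those "no detected repression", and compare UTR length and GC content across all three. When the counts arrive, I'll test lowered against unshifted and raised against unshifted separately. Only a deficit in that last comparison would justify reading high target protein as a sign of a scarcer miRNA.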